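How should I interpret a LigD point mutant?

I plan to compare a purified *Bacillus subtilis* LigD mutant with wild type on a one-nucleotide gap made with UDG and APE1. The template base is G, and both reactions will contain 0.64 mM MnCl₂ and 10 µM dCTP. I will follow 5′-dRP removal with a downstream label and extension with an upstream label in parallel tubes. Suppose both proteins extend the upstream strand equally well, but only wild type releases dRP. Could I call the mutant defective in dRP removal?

**Best answer:** Yes, that would be the right reading.

There is a case in which a blank result with this enzyme misleads. On a UDG/APE1 gap, *B. subtilis* LigD releases no detectable dRP unless it can fill the gap, even though the lyase chemistry requires neither metal nor nucleotide. Leave out the templated nucleotide and even wild type looks dead. So before blaming dRP removal, I would ask whether your mutant ever got past synthesis.

Your design answers that. Mn²⁺ is present, dCTP pairs with the template G, and in the outcome you describe the mutant fills the gap normally. Failed filling is therefore excluded. Release by wild type alongside it shows that the substrate and reaction conditions can reveal the activity.

Work up the samples as usual. Stabilise the remaining dRP with 100 mm fresh NaBH₄ on ice, run urea-PAGE, and count both unsealed dRP-free strands and sealed products. Use a no-LigD lane to account for uncut DNA, which is the same length as sealed product. If the pattern is as you suppose, report a defect in dRP removal.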